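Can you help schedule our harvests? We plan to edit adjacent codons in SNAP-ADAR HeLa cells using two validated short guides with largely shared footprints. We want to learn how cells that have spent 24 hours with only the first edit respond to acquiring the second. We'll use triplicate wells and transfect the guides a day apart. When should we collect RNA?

Separate deliveries to a common site often signal an unnecessary fear of crowding. Reagents that act and then vacate can share a site, and short SNAP-ADAR guides probably do so. When the aim is simply to obtain both edits, one mix is the place to start.

Your question, though, requires a day with only the first edit. However freely the guides alternate, mixing them would eliminate that period, so their ability to share cannot change your schedule.

Keep the staggered design. Collect triplicates at 24 hours, immediately before adding the second guide, to establish the starting state. Collect again at 48 and 72 hours to follow the response.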